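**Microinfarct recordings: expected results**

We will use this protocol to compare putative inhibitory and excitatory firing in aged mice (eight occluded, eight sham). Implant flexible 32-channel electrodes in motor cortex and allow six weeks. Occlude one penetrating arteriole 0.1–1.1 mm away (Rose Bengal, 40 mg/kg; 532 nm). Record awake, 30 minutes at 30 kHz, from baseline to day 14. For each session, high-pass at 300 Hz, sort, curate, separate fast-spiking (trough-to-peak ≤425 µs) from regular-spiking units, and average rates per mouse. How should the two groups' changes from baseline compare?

The occluded mice should show a fall in firing near the lesion, greatest in the first few days and recovering at least partly by day 14, while shams stay near baseline. Fast-spiking units will probably show the larger or longer-lasting proportional drop, although that is less certain than the overall suppression.

A penetrating arteriole feeds a column of cortex a few hundred micrometres across, with little collateral supply. Neurons in the core die, while those around it are underperfused and can recover as flow returns. Electrodes near 0.1 mm may therefore lose units permanently, and those near 1.1 mm may show little change. Fast-spiking interneurons have especially high energy demands, which is why they are likely to suffer more.

Could injury alter spike widths enough to move units across the 425 µs cutoff and imitate that difference? Fast-spiking units typically measure roughly 200–350 µs and regular-spiking units roughly 500–900 µs, so the cutoff lies in a sparsely populated gap. Shifts of a few tens of microseconds would move only the occasional borderline unit. A typical fast-spiking unit would have to broaden by about half to cross. Changes that large are mainly expected in severely depolarized cells, which soon stop giving sortable spikes, whereas the rates across these two weeks come from surviving tissue. Ordinary electrode drift should be small after six weeks and is shared by the shams. Reclassification is therefore unlikely to change the comparison, and the fixed cutoff can stay.

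With each mouse expressed relative to its own baseline, we expect roughly flat curves for both classes in the eight shams. The eight occluded mice should show a dip and recovery, deepest where the electrode is closest to the vessel, with putative inhibitory firing probably lagging behind putative excitatory firing.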